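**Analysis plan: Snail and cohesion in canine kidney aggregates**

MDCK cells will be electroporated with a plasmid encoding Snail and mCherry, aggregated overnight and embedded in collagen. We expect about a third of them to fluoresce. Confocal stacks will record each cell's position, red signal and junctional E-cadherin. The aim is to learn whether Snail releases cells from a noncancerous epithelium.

The reference will be separate aggregates electroporated with mCherry alone, matched for size and percentage of red cells. Unlabeled cells within Snail aggregates will be analyzed as an exposed group, since they share contacts and medium with expressing cells. Should they be the main cells to leave, using them as the reference would make Snail appear to strengthen cohesion.

For each electroporation, we will divide detached cells by cells scored and compute three Snail-minus-reference differences:

1. All cells will be compared with all cells, as the primary outcome.
2. Unlabeled cells will be compared with unlabeled cells, to estimate the effect on neighbors.
3. Red cells will be compared with red cells, to estimate the effect in expressers, including any influence from their surroundings.

E-cadherin will receive the same three comparisons at matched positions and fixed imaging settings. Pilot variability will determine the number of electroporations.

Support for neighbor effects of this kind is largely qualitative, and unlabeled cells may have lost the plasmid. We will claim one only if dye-marked, never-electroporated cells also detach more among Snail transfectants than among reference transfectants.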